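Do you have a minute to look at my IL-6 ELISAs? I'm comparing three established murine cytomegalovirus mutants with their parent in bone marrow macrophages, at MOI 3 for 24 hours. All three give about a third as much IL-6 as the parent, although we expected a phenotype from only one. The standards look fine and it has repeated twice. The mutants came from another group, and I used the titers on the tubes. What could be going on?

My best bet is that the infectious doses aren't matched. When three different mutants drop by the same amount, suspect what they share, which here is their source and the parent you compare them with. Titers can easily differ threefold between labs or fall with shipping and thawing, and repeats with the same stocks would reproduce the error.

I'd consider these causes in order:

- The mutant titers are overstated, or the parent's is understated. Titer all four side by side on the same fibroblasts, such as MEFs or M2-10B4, using fresh aliquots. Ask whether the other group used centrifugal enhancement, which raises apparent titers considerably.
- The preparations differ. A crude parent stock can carry cytokines, debris, endotoxin or mycoplasma that add to the IL-6 signal. Test for mycoplasma, then grow all four in parallel and pellet them through a sucrose cushion.
- Your parent isn't their true parent. Viruses derived from the original pSM3fr BAC carry an MCK-2 mutation that reduces macrophage infection, so matching fibroblast titers may not be enough. Request the exact parent used to make the mutants.

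For the next experiment, use your new titers to infect one macrophage batch at MOIs of 1, 3 and 10. Include UV-inactivated virus and a mock preparation from uninfected cells. Stain parallel wells for IE1 at about 6 hours, blocking Fc receptors first, and measure IL-6 and viability at 24 hours. Since plaques take several days, you can try the IE1 stain now at your current doses for a quick answer.

If retitering closes the gap, it was dose. Fewer IE1-positive macrophages at matched PFU suggests a background or tropism difference, while equal infection with unequal IL-6 points toward the preparations. If the difference survives matched, purified stocks and the correct parent, it may be real, and revertants are the next test.

Hold off on interpreting the mutant you expected a phenotype from, too, because it currently looks no different from the other two.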